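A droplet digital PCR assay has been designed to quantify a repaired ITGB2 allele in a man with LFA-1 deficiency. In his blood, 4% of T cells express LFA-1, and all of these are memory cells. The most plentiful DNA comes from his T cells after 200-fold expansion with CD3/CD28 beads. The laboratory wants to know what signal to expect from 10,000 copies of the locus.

Begin with N T cells, of which a fraction f are revertant. Culture multiplies revertants by R and deficient cells by D, giving NfR and N(1 − f)D cells. With one repaired allele per revertant, the allele fraction is

a = ½ × fR / (fR + (1 − f)D).

Expecting 2%, or 200 copies, assumes that R equals D. However, revertant memory cells in this disease can fail to divide with CD3/CD28 or PHA while deficient cells expand normally. Setting R = 1 and D ≈ 200 gives a ≈ 0.01%, or about one copy. Cell death reduces this further, so a blank well cannot exclude reversion.

Therefore, extract DNA from uncultured cells, where R = D = 1. Use total T cells for frequency, and sorted positives and negatives to assign the allele. Do not count on growing the sorted positives, since sorting raises f without repairing R.

Few patients underlie this expectation. Check it with a division dye and separate counts of both populations.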